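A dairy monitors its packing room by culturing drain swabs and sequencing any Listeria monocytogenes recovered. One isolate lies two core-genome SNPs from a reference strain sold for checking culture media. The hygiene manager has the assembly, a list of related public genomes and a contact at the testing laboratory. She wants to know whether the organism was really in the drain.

Consider two routes to this result. In route L, laboratory stock enters the sample. In route F, a descendant of that stock lives in the factory. For an observed distance d, Bayes' rule gives:

Odds of L over F = prior odds × P(d | L) / P(d | F).

Declaring contamination from distance alone assumes that P(d | F) is tiny when d is small. Yet distance reflects accumulated mutations, wherever they arose. Stocks themselves drift, and a recently escaped descendant may have changed no more. The ratio can therefore be near one, leaving other evidence to decide.

First establish whether and when the laboratory handled that strain. Next inspect the assembly, where engineered markers indicate laboratory origin, newly acquired natural plasmids or prophages favour time outside, and absence resolves nothing. Then have fresh swabs cultured independently.

Route F is documented for Salmonella ATCC 14028, but cannot be assumed for this Listeria. Check it by asking whether the related genomes came from independent laboratories that do not use the strain. Meanwhile, retain the positive, with its source unresolved.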